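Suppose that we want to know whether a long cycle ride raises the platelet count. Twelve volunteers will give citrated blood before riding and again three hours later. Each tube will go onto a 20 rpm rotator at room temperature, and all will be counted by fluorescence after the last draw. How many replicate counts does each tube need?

Before choosing a number, notice that one set of samples waits much longer than the other. Material that can still react drifts out of its starting form, so unequal waits can imitate a treatment effect. In drug analysis, a fragile metabolite can vanish during lengthy plasma preparation, probably by turning into another, and so seem never to have circulated.

Here single platelets gather into clumps, which escape the count. The earlier tube loses more, so a rider whose count never changed could appear to gain about 40%. Replicates would only make that error more precise.

Even gentle rotation roughly doubles citrate's three-hour loss, from about 16% to 30%, so a mildly low baseline would probably be normal. Magnesium sulfate holds steady upright but loses about a third when rotated, whereas EDTA counts barely move. Draw EDTA from every rider whose platelets don't clump in it. If citrate is required, count each tube immediately and multiply by 1.1 for dilution. Then run duplicates, and let their scatter decide whether more are needed.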